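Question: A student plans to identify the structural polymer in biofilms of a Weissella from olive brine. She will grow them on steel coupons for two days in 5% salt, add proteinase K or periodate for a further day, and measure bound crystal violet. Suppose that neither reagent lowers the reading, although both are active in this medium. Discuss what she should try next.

Model answer: The design infers loss of material from loss of colour, using reagents that modify the material's dye-binding surfaces. In any such assay, cutting a load-bearing component releases mass, whereas cutting another component may leave the mass in place and make it easier to stain. A successful reaction can therefore give a flat or rising signal.

On these coupons, proteins and sugars could both be cleaved while a third polymer keeps the cells on the steel. She would be wrong to conclude that the matrix lacks them, or that the film resists all enzymes.

Protease and periodate are each capable of increasing crystal violet staining in an established lactic acid bacterial biofilm. Loosening without detachment is a possible explanation. The evidence is narrow, so for Weissella on steel she should test the idea by photographing stained coupons and counting attached cells on duplicates. Stronger staining without more cells would suggest changed dye uptake.

Her next reagent should be DNase I. Neither age nor brine rules it out, since extracellular DNA may still be structural after two days, and the enzyme can act in spent medium at 6% salt. She should treat for 24 hours, with complete buffer controls and cell-free coupons. A fall would support a role for DNA, while no change would be inconclusive until she confirms that the enzyme digests DNA in her medium.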